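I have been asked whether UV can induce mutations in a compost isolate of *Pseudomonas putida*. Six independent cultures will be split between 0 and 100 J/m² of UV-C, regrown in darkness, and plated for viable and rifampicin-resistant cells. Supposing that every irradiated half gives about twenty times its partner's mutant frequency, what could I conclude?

There is only one strong treatment here, and responses can collapse when pushed beyond their peak. In pseudomonads, this dose can conceal induction that shows plainly at 5 J/m², probably because too many mutants die. That makes a negative poor evidence that the error-prone polymerase Pol V is absent.

But to mislead me on a yes-or-no question, the overdose has to erase the response, and the supposed result is a consistent twentyfold rise. A clear positive at a high dose remains valid, even if it understates the maximum.

I would run the plan as written, apply a rank-based test, and report that UV induces mutagenesis in this isolate, about twentyfold at 100 J/m².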